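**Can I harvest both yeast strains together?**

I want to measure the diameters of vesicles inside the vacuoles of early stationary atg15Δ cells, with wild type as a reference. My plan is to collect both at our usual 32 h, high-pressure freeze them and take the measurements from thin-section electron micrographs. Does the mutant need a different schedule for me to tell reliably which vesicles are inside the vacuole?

**Best answer**

You can collect them together. Extra time would be a consideration if you were locating vacuoles with FM4-64. That dye has to travel inward from the cell surface, and in one S. cerevisiae background, possibly others, many early stationary atg15Δ cells are still incompletely labelled after a 3 h chase. Fluorescence work therefore calls for checking each strain before trusting the outline.

In your micrographs, you will see the vacuolar membrane directly. Whether a vesicle lies inside it does not depend on any dye arriving. Delaying the mutant harvest would only add a difference in culture age to your comparison.

Process the strains identically, sample cell profiles systematically, and measure vesicles enclosed by a clearly visible vacuolar membrane. As usual with thin sections, report profile diameters, since a section often misses the centre of a vesicle. Code the images so that the person measuring is not told the genotype, and summarise by independent culture.

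Keep your schedule and freeze both strains at 32 h.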